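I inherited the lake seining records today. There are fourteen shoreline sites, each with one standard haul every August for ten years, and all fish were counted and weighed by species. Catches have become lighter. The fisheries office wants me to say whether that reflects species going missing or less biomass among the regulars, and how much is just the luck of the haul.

My instinct is to mix two years' fish and redeal them with the original totals. But if every species had halved, the redealt catches would halve too, and I'd call it luck.

I need a comparison with no time in it. I'll randomly deal each haul into halves A and B, partition them both ways into lost, gained and shared biomass, and make that year zero. Across years I'll compare those same halves, A to A and B to B, watching for departures from zero-year values. Schooling could make my baseline too low, so I'll request some paired hauls.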